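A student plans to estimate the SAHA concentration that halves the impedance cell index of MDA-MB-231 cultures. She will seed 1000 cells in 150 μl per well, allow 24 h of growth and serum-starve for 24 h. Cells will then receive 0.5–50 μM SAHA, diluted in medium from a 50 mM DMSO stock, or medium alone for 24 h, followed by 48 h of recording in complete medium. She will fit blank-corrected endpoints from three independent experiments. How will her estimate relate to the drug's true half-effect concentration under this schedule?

The first thing to check is the solvent, because her control is medium alone and DMSO rises with the dose. From a 50 mM stock, 50 μM SAHA carries 0.1% DMSO, 5 μM carries 0.01% and 0.5 μM carries 0.001%. MDA-MB-231 cells generally tolerate 0.1% for a day, with appreciable growth effects usually needing roughly 0.5–1% or more. I would expect her midpoint somewhere around the low micromolar range, where DMSO is some fifty times or more below that. Any small solvent effect at the top dose would fall where SAHA already dominates, so it should barely move the fit.

Impedance also responds to spreading and adhesion, and SAHA can change cell shape. That would matter if she were claiming the concentration that kills half the cells. Her stated quantity is the concentration that halves the cell index, so those changes are a legitimate part of the effect. The same applies to any recovery during the 48 hours after drug removal.

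Finally, 1000 cells is a light seeding, especially with a day of starvation. It would be a problem if untreated wells ended up barely above the blank, but these cells attach well and have two days in complete medium to grow, so a modest, usable signal is likely. Her traces will show this directly, and the low density helps keep the controls from reaching a confluent plateau.

Her estimate should therefore match the true half-effect concentration for this schedule within ordinary experimental error, with no meaningful bias from DMSO. She should read off where the fitted curve crosses 50% of the blank-corrected untreated control and report it as the cell-index IC50 after 24 hours of exposure and 48 hours of recovery. A 0.1% DMSO control is a cheap addition, but it is unlikely to change the number.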